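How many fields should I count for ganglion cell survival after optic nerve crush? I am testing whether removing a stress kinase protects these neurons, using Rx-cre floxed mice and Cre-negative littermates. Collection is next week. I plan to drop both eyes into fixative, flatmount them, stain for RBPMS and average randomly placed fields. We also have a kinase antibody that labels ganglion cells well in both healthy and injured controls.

Where the fields lie matters more than adding extra ones. Rx-cre can give full deletion on the nasal side and a patchwork over the rest. Ganglion cells that kept the kinase should die much as control cells do, so a random average would understate any protection.

Put an orientation mark on each eye before removing it, and use separate tubes labeled left and right. Map kinase staining in uninjured mutant flatmounts first, since selective survival could distort the map after a crush. The nasal preference is only a qualitative finding from one colony, so go with whichever region is actually negative in yours.

Then count a central and a peripheral field in every quadrant. If nasal retina is fully deleted, make it your headline comparison, matching eccentricity and expressing survival relative to uninjured nasal retina of the same genotype. Show the other quadrants individually.

Include the kinase antibody with RBPMS, too. Positive survivors escaped recombination. If deletion protects cells directly, negative cells should become more common among the survivors in mosaic areas.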